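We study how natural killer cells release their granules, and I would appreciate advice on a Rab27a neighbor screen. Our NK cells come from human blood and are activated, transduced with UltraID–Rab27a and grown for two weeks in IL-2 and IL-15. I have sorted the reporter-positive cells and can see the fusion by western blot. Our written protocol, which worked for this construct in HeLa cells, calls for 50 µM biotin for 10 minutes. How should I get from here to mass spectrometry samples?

Establish the labeling conditions before committing the batch. Expanded primary T cells can show nothing after that brief pulse and may require 500 µM biotin for hours. Whether NK cells behave likewise is uncertain, and success in HeLa cannot tell you.

Leave the cells in their regular biotin-containing medium, as deprivation is reported to stress T cells. Treat one aliquot with 500 µM aqueous biotin for 16 hours at 37°C as your lead condition. Give others 500 µM for 2 hours, 50 µM for 16 hours, 50 µM for 2 hours or no supplement. Do the same with equally activated untransduced cells and an UltraID–GFP control. Wash out free biotin thoroughly, then lyse and blot.

You want signal well above the unsupplemented aliquot, in a pattern unlike that of GFP. Use the least biotin and time that achieve this while leaving survival, CD69 and cytokine secretion unchanged, because long incubations may add background. Then prepare replicate pulldowns with matching total lysates, and check that established Rab27a partners are enriched.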